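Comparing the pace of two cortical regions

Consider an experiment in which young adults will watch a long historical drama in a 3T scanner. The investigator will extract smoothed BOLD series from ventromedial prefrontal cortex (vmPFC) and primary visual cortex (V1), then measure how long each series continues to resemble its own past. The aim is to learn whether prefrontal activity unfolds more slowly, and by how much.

Expect slower unadjusted decay in vmPFC, but do not call the gap conservative on account of that region's weak signal. Under these conditions, vmPFC voxels with a lower temporal signal-to-noise ratio (tSNR) tend to stay autocorrelated longer. Susceptibility artifact is one candidate explanation, and truly slow activity is another. Laboratories differ in what they find, so establish the direction locally.

Obtain tSNR by dividing the mean before denoising by the temporal standard deviation. Model autocorrelation up to 100 seconds as a·exp(−bt) + c, define decay time by its arrival at 0.1, and flag curves that never arrive. Plot the two quantities per participant, within and across regions.

A flat relation requires no adjustment, while a positive one suggests that low-tSNR estimates may be shortened. For a consistently negative relation, regress vmPFC decay on tSNR and present maps before and after adjustment. Also try the V1 comparison with tSNR-matched voxels. Neither procedure has been shown to improve accuracy, so rest the conclusion on findings common to the adjusted and unadjusted analyses.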